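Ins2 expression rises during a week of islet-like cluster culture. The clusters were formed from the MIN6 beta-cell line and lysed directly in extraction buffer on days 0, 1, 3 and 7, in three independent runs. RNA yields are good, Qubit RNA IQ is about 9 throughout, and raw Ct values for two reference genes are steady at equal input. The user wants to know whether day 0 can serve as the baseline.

Day 0 is a suitable baseline, and the ordinary analysis can go ahead.

A rise like this deserves suspicion when cultures begin as digested pancreas. Acinar cells carried into such preparations are a likely source of RNase, and RNA quality improves as they die off. Neonatal pig islets, for example, are presumed degraded on days 0 and 1, when the RNA integrity number tends to be about 2 to 3. Limited evidence indicates that IQ can look acceptable in such RNA even though it amplifies badly. For that material, IQ must be validated against electrophoresis across good and bad samples before it can clear anything.

These clusters, however, were grown from MIN6 cells. They never contained acinar tissue, so the early harvests have no extra RNase from that source. The steady reference Ct values fit this picture. There is no reason to discard the first time points or delay the analysis for a special validation.

1. Confirm that the no-template and no-reverse-transcriptase controls are clean and that each assay gives a single product.
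2. Check from dilution curves that primer efficiencies are similar and close to 100 percent. Use an efficiency-corrected calculation if they differ.
3. Average the technical replicates. For each sample, subtract the mean Ct of the two reference genes from the Ins2 Ct to obtain ΔCt.
4. Subtract the day 0 ΔCt of the same run to obtain ΔΔCt, and calculate fold change as 2^(−ΔΔCt).
5. Perform statistics on ΔCt values, treating the independent runs as the replicates and keeping time points matched within each run.
6. Report the fold changes with their uncertainty. State that RNA was screened by IQ and that integrity was not confirmed by electrophoresis.

If the controls pass and the increase holds across runs, interpret it as higher relative Ins2 expression during cluster culture.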